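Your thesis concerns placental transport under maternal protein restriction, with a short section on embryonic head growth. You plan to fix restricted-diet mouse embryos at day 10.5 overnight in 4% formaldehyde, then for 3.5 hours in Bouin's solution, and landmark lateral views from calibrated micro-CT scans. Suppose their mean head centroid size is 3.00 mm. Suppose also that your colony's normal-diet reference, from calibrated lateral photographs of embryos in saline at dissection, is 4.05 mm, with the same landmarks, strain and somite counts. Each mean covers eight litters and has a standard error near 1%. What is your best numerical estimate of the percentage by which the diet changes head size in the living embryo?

Taken at face value, 3.00 against 4.05 mm gives us a ratio of 0.74, or a head 26% smaller. With each mean known to about 1%, that deficit has a standard error of about one percentage point, so sampling noise cannot explain it. Matching strain and somite counts removes the obvious genetic and staging differences, and calibration should take care of instrument scale. Small differences in lateral orientation might cost us a few percent, but hardly a quarter.

However, we are comparing fixed embryos with fresh ones, and preparation coincides exactly with diet. A day 10.5 head is mostly watery tissue around fluid-filled vesicles. Formaldehyde can shrink it, and acidic, picric-acid-containing Bouin's can shrink it further. Diffusion across a millimetre takes tens of minutes, so both treatments have time to act throughout. Centroid size scales with length, so any linear shrinkage passes straight into our result.

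How much would we need? For such soft embryos, linear losses of roughly 10% to 30% are plausible through this sequence, although we have no measured factor and different labs' results on this shrinkage are mixed. At 10% shrinkage, our restricted heads started at 3.33 mm, an 18% deficit. At 20%, they started at 3.75 mm, a 7% deficit. At 26%, the deficit vanishes, and at 30% they were 6% larger. Meanwhile, we should expect a fairly small biological effect, because nutrient demand is still low and somite matching removes much of any general delay. Shrinkage can plausibly cover the whole gap, whereas diet is unlikely to.

Our best estimate is roughly 0% change in the living embryo, uncertain by about ten percentage points either way. This is a judgement, since these data cannot separate diet from fixation shrinkage, and it does not establish that diet has no effect. Before reporting a diet effect, we should measure somite-matched normal-diet embryos after identical fixation and scanning.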